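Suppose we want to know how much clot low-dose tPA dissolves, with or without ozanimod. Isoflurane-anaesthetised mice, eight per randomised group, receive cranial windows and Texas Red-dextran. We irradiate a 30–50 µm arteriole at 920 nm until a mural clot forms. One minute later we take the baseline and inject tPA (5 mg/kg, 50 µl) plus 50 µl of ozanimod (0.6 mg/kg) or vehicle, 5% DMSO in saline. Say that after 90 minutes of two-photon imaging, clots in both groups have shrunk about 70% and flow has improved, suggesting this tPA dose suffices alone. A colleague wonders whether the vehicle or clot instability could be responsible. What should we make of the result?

I notice that both groups received tPA, so I need to ask what else could shrink these clots. The vehicle supplies 2.5 µl of DMSO, roughly 0.15% of blood volume before it spreads into tissues. DMSO can inhibit platelets, but generally at higher, sustained concentrations, so I doubt it explains 70%.

What about the label? Dextran is antithrombotic, though a tracer dose should do little. If I measure the clot as a dark gap in fluorescent plasma, dye seeping in could blur its edges, but that wouldn't improve flow.

Instability is harder to dismiss. Laser-induced mural thrombi are platelet-rich, typically peak within minutes, and then contract and shed material without treatment. My one-minute baseline probably falls near that peak. Blood keeps shearing the clot, helped by isoflurane's vasodilation, while endogenous fibrinolysis continues. Over 90 minutes, that could plausibly account for much or all of the shrinkage and recovered flow.

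I therefore wouldn't conclude that this tPA dose suffices. Ozanimod added no detectable benefit, but spontaneous regression could have left little room for one. Measuring tPA's contribution requires an identically imaged group given both vehicles without tPA. If those clots also regress, I'd switch to an injury that produces persistent clots and confirm a stable baseline before dosing.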